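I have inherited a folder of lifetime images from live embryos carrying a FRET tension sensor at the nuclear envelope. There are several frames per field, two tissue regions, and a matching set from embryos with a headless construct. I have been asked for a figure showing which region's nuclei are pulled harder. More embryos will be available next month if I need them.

My instinct is to subtract headless from sensor, but do I know that headless means zero force? It should have more FRET and a shorter lifetime, as most such controls do. However, two envelope sensors can show the opposite order in mouse embryos. The evidence is slim and the cause unsettled, so I have no correction to borrow. I must test my own pair.

First I need trustworthy lifetimes. One nucleus will rarely support two free lifetimes, so I'll fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. If the second exponential is unsupported, I'll drop it. Then I'll pool each envelope's frames, giving up fast dynamics, freeze τauto and the response, and fit A, B and τsignal. I'll keep only τsignal, because the fast part is probably autofluorescence. Late background inflates lifetimes, so I'll scan the window's end and trim by one automatic goodness-of-fit rule.

Next come the checks that decide what the figure means.

1. I need donor-only embryos, which should read longest. They give me E = 1 − τ(sensor)/τ(donor-only), though they cannot locate zero force.
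2. I'll see whether headless sits at the envelope like the sensor, then compare means. Equal spreads wouldn't worry me.
3. I'll check that headless stays flat across both regions. If it shifts with the sensor, I'll suspect an artefact.
4. Next month I'll inhibit Rho-kinase, expecting a shorter sensor lifetime than with vehicle. I'll also stretch the tissue and test both mean and variance.

If headless is properly placed, flat and shorter, and relaxation brings the sensor even partway towards it, I can use it as baseline. If it is longer, I won't infer compression or a broken sensor. Provided the sensor responds to force, my figure will compare it between regions, with embryos as replicates and no piconewton axis.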